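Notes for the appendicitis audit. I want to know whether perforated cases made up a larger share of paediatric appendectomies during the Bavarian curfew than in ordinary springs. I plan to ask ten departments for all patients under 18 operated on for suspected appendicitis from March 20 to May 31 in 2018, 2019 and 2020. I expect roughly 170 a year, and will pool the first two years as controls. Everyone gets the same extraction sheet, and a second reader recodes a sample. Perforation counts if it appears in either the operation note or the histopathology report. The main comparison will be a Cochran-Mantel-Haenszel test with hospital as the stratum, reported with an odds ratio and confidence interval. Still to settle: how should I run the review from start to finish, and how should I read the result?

The Cochran-Mantel-Haenszel method was developed for stratified case-control tables. It relies on independent patients, comparable classification between groups and, for a useful pooled odds ratio, broadly similar effects across strata. One operation per child, a fixed perforation definition and the same ten hospitals in the same season fit these conditions well. Small departments pose no difficulty.

Reading the odds ratio as a change in disease risk requires something more: that selection into surgery stayed constant. During a curfew, mild cases may have resolved at home or received antibiotics. For illustration, 34 perforations among 170 operations is 20%, while the same 34 among 120 is 28%. A shift of this size is plausible. It would undermine a claim about delayed care, but the stated question concerns the share of appendectomies, which would truly have risen.

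Precision is the other limit. With 170 patients against 340 and an assumed baseline of 20%, a rise to roughly 31% is needed for 80% power, so a modest increase could be missed.

The review can proceed as designed. Obtain ethics and data protection approval, fix the protocol, and identify consecutive cases from theatre logs checked against procedure codes. Apply one rule to interval and incidental appendectomies. Extract age, sex, symptom duration, time from admission to surgery, transfers and both perforation sources, and count nonoperatively treated cases where possible. After resolving coding disagreements, compare 2018 with 2019, inspect the hospital-specific results and run the stratified test. Because the strict curfew ended in early May, add a sensitivity analysis restricted to those weeks. Report the odds ratio and interval beside yearly counts of perforated, nonperforated and negative appendectomies. An interval above one supports a larger perforated share. More perforations in absolute terms would be compatible with delay or altered referral, whereas stable perforations with fewer simple cases would point to selection.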